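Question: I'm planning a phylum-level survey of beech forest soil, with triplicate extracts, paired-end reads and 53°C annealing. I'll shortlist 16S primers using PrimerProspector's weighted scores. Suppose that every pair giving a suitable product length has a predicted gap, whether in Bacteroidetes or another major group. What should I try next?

Best answer: You would be judging recovery from a mixture by sequence inspection alone. Real processing favours some members, and their gains are others' losses. Genome sequencers see a related gap between paper and practice: duplication junctions that look easy to detect often yield few accurate short reads, probably through poor sequencing.

Your surprise could run the opposite way. A flagged phylum may beat its competitors, possibly because they match still worse, so you could reject usable primers over a shortage that never occurs.

Pilot the pairs you have, since a predicted gap doesn't establish which way abundance will err. Compare the weighted scores with raw mismatch counts, which may be the better guide. Then sequence your triplicates with each pair and run group-specific and total-bacteria qPCR on that same DNA. Look for inflated groups as carefully as depleted ones, and prefer the closest agreement.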